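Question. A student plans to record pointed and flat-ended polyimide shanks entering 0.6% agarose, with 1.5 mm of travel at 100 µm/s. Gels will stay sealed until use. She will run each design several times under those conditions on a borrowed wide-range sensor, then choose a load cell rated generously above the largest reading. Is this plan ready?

Model answer. Drying could stiffen the gels, but sealing deals with that.

She is anticipating forces on different shapes that break through a solid, where resistance depends on how the material parts and rubs. In agarose, sharp, thin tips can cut straight cracks at nearly constant force, while blunt ones can form cones and compress the gel, giving slopes tens of times steeper. Friction can add more.

These effects spoil a sensor choice when it is extrapolated from another tip, depth or gel. Her pilots cover every design under working conditions, so they already include both. Results differ between laboratories, and her plan is itself the local check. She should run it as written, sizing the cell from the largest force.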